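A microbiologist would naturally assume that whatever antibacterial activity honey loses on adding catalase was due to peroxide, which that enzyme destroys. Yet catalase can also blunt another ingredient, methylglyoxal, so peroxide's share comes out too large.

An embryologist might likewise trust Smad6 to inhibit only BMP signalling in sea urchins. Slightly higher doses also suppress responses to Nodal, probably because the pathways use related machinery, and the embryo changes more than BMP loss explains. Both tools reach beyond their labels.

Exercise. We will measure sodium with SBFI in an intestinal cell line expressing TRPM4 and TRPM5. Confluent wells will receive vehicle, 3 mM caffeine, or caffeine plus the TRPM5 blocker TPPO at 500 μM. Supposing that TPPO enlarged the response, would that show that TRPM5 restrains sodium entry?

Solution. Again one target is held responsible for a reagent's whole effect, so any side action is misassigned. TPPO stands where catalase and Smad6 stood, but an extra action that raises the signal could make a contributing channel look like a brake.

In gastric HGT-1 cells, this dose alone roughly matches caffeine's effect and doubles it in combination, possibly through other channels, whereas TRPM5 knockdown removes most of it. For intestinal cells that is only a suspicion, so add TPPO-only wells and see whether any rise survives TRPM5 silencing. Since nicotine can also move the baseline and 9-phenanthrol overlaps SBFI's spectrum, base your conclusion on separate, qPCR-verified knockdowns of each channel, comparing their caffeine responses with non-targeting controls.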